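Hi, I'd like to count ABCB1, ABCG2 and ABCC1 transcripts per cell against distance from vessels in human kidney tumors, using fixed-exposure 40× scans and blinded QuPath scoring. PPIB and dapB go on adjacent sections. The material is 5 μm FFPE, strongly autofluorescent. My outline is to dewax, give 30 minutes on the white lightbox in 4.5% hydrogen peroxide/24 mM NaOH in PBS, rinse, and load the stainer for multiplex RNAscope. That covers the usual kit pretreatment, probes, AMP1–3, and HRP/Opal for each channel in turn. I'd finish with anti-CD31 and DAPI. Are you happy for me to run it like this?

The step to think about is the lightbox bleach, because it comes before the probes have seen their targets. Alkaline peroxide under white light is a recipe from cyclic immunofluorescence, where it works because most protein epitopes survive it. Does the same hold for RNA?

There is good reason to doubt it. Alkali promotes backbone hydrolysis, and concentrated peroxide can oxidize bases and break strands, particularly around iron. Kidney tumors are often hemorrhagic, and FFPE RNA is already fragmented. RNAscope tolerates some fragmentation, but still needs neighboring probe pairs to bind. The kit's own peroxide block offers little reassurance, since it is shorter and is not an illuminated alkaline treatment.

Would any loss be even? If damage is greater near blood, it could create or flatten the very gradient you want to measure. Even uniform loss would push weakly expressed transporters toward zero counts, while CD31 and DAPI could look perfectly healthy.

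Your controls would not necessarily reveal this. The dapB section reports background. PPIB, if bleached too, would expose wholesale destruction, but it is abundant enough to pass after substantial loss, and there is no untreated comparison. Fixed exposures and blinding cannot recover missing dots.

The remaining steps are less troubling. Sequential HRP and Opal development is how the assay is meant to run, and CD31 failure after protease would be obvious in such vascular tissue. Could the bleach simply move to the end? That would put the deposited Opal dyes at risk. The autofluorescence still needs handling, but a nonoxidizing quencher can be applied once the RNA has been detected.

So I would not run it as written. Drop the alkaline bleach, keep the kit pretreatment, and apply an Opal-compatible quencher after CD31 staining. Try this first on one strongly autofluorescent tumor with your target, PPIB and dapB slides. If dots stand clear of background, run the cohort. If one channel remains obscured, most likely the green, move that target to a longer-wavelength Opal before proceeding.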